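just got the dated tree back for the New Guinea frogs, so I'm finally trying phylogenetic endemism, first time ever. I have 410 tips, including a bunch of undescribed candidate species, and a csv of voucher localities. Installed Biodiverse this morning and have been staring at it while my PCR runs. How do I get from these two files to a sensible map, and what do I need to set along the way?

You'll import both files, match the names and run one spatial analysis, followed by a randomization.

1. Make the csv names identical to the tip labels, with one tip per species. Keep the candidates, but reassign their vouchers from whichever species they were split from.
2. Project the coordinates to an equal-area system in meters.
3. Import the csv as basedata, with species as the label and x and y as groups. Start with a cell size of 50000, or 50 km.
4. Import the tree as Newick or Nexus, check the matches in View Labels, and trim tree and data to their shared species.
5. Run a spatial analysis with sp_self_only() as the only neighborhood, ticking richness, phylogenetic diversity and phylogenetic endemism. PE_WE is your map.
6. Run 999 randomizations with rand_structured, which preserves richness and range sizes. Cells ranking above 0.95 have more endemism than expected for their richness. To separate old from young endemism with CANAPE, also tick relative phylogenetic endemism in step 5.
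7. Repeat at 25 and 100 km, and with doubtful candidates lumped, then export as GeoTIFF.

Vouchers underestimate ranges, so compare your hotspots with a map of collecting effort and add reliably identified unsequenced specimens. Watch for species shared with Australia too, since they'll look falsely restricted.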